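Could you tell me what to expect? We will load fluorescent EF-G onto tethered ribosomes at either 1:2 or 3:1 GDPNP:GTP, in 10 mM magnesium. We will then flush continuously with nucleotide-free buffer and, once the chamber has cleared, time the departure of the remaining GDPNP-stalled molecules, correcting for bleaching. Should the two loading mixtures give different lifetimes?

Expect the same lifetime from both. Changing an inhibitor's share can alter a stall's length when a vacated site refills from solution, because substrate releases the enzyme and inhibitor holds it again. That is probably why EF-G stalls last several times longer in GDPNP-rich mixtures, and why such experiments need a titration with lifetime and fraction fitted separately.

Refilling requires free nucleotide, however, and yours is gone before the clock starts. Both samples then hold the same complex in the same buffer. The richer mixture should simply leave you more spots. Fit the survival curves with a shared lifetime as usual, and report it as the lifetime in nucleotide-free buffer.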